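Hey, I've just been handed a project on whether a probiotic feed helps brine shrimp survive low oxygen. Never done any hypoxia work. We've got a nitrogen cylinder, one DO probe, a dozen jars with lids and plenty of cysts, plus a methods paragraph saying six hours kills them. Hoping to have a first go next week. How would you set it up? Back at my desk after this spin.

Use next week to find what kills your untreated shrimp, since Artemia tolerate hypoxia well and six hours may not do it.

1. Hatch cysts for 24 hours in aerated 30 to 35 g/L seawater at 28 °C, then rear to your intended test age. Feeding starts about eight hours after hatching.
2. Bubble nitrogen through seawater to below 0.5 mg/L oxygen, with good room ventilation and the probe's salinity correction set.
3. Add 20 shrimp per jar and seal without headspace.
4. Open pairs at 3, 6, 9, 12 and 24 hours, measuring oxygen immediately. Keep two jars aerated.
5. Count survivors after 24 hours of recovery.

Then compare probiotic and equally fed controls at the exposure killing about half, using six jars each across three hatches. Rinse the shrimp first, because bacteria consume oxygen.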